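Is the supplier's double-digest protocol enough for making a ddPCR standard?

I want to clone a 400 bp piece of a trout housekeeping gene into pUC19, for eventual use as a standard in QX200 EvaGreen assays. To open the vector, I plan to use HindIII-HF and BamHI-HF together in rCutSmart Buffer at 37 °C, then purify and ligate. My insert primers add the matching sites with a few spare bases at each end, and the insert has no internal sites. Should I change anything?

No, the supplier's protocol is right for this job.

These two enzymes do have a weakness that matters in ddPCR. When about 5 U of either is put straight into QX200 EvaGreen Supermix and left for 15 minutes at room temperature, most of the DNA stays uncut. Your digest takes place in rCutSmart at 37 °C, where both work well. It involves no PCR mix and no bench-temperature incubation, and what you later do with the clone has no bearing on it.

The ordinary procedure is as follows.

1. Combine 1 µg of vector, 5 µL of 10× rCutSmart and enough water for a final volume of 50 µL. Add 20 U of each enzyme last, keeping their combined volume below a tenth of the reaction.
2. Set up the purified insert PCR product in the same way in a second tube.
3. Incubate both at 37 °C. Fifteen minutes is within the supplier's instructions, and an hour is also fine.
4. Gel-purify the linear vector, which runs at about 2.7 kb, and clean the insert on a column. Purification matters because heating does not reliably inactivate BamHI-HF.
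5. Ligate with T4 DNA ligase at roughly three insert molecules per vector molecule. Include a ligation without insert to show your background.
6. Transform a routine cloning strain, select on ampicillin, screen several colonies, and sequence one that carries the insert.

The two sites are close together in the pUC19 polylinker, so you will not see the released piece on a normal agarose gel. A single vector band is what you should expect, and the plate without insert will tell you whether much singly cut vector came through.

There is no reason to redesign around another enzyme or to try this cloning digest in supermix. Keep both enzymes and set it up as written.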